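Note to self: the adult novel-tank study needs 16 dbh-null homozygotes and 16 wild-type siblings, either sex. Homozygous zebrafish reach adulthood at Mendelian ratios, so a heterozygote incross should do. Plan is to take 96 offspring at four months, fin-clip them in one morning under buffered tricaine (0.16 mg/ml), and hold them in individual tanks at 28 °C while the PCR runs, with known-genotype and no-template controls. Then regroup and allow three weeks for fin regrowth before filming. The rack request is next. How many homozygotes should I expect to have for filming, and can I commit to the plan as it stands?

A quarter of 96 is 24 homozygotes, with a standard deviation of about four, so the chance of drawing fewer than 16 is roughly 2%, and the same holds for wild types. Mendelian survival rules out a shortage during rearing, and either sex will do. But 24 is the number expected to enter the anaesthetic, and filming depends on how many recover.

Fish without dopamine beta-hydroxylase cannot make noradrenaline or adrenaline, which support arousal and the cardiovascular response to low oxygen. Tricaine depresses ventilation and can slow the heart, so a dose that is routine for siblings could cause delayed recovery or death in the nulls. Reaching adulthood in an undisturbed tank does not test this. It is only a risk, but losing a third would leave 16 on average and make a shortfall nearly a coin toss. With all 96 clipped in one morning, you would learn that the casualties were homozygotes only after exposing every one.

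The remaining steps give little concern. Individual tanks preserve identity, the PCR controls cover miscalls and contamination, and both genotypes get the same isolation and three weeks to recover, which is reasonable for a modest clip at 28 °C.

That leaves the question of what the very first fish should receive. Trying the routine dose on 16 would stake about four nulls, half the expected surplus, and physiology alone cannot tell me whether that dose is dangerous or what would be safe.

The guidance here is empirical. Adult dbh nulls can die after 0.16 mg/ml tricaine, yet survive 0.08 mg/ml. The evidence is thin, with no established death rate or mechanism, which makes the lower concentration a working value. I cannot count on even 16 homozygotes under the plan as written.

Send the rack request, but change the bath to that working value of 0.08 mg/ml for every ungenotyped fish from the start, using 4 ml of buffered 4 mg/ml stock in 196 ml of system water. Allow longer for induction without strengthening the bath, clipping only fish that ignore a gentle tail pinch. Log recoveries and genotype any casualties, which will show whether the nulls are still faring worse than their siblings. With that change, expect about 24 homozygotes for filming.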